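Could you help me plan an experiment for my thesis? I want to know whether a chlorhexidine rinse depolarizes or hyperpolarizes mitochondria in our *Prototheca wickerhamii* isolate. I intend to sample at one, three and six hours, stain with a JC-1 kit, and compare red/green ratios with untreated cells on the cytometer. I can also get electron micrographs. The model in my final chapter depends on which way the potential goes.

First find out whether the uncoupler CCCP lowers the ratio in your isolate. It should, but in one strain of this alga, under one staining protocol, it can push the signal markedly toward apparent hyperpolarization, for reasons still unknown. Comparing only treated and untreated cells could therefore put your model backwards.

Run a pilot with vehicle and 5, 20 and 50 µM CCCP, plus dye-free tubes, and view red and green individually. If there is no fall, take the same reagents to cells that respond normally. A second failure implicates the reagents or cytometer. If only your isolate fails, changing dye loading or switching probes is worth trying, although both are unproven here and need their own uncoupler check.

Then put vehicle and CCCP tubes beside every time point. Check membrane integrity and fluorescence from the rinse itself. Micrographs can show damage but cannot settle direction.

Give your model a direction only where CCCP clearly lowers the ratio and those checks are clean. Otherwise, leave the scale uninverted, show the control, and describe any shift as at most a possible mitochondrial perturbation of unknown direction.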